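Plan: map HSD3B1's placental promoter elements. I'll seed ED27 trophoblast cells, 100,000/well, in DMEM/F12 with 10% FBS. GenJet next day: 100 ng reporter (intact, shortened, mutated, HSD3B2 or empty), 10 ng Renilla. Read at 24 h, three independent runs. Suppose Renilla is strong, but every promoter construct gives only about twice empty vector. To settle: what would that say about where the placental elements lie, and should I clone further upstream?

Strong Renilla shows that the cells took up DNA and expressed it, so failed transfection is an unlikely explanation. Uniformly weak firefly signals could mean that every construct lacks a distant enhancer. That inference, however, requires cells containing the transcription factors that act on placental elements.

ED27 is a problem in exactly this respect. Although originally described as a trophoblast line, it is known to be cross-contaminated and is genetically a HeLa derivative. Cervical carcinoma cells will readily drive a viral Renilla promoter, but cannot be expected to supply the trophoblast programme that activates HSD3B1. Deleting or mutating a placental element then changes nothing, because the element was never being used. The intact construct would resemble the shortened ones and the adrenal and gonadal HSD3B2 promoter, all giving a little basal activity over empty vector. That is the pattern described, and the cell identity is sufficient to explain all of it. Three runs would simply reproduce it.

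A missing upstream element remains possible, but these cells cannot distinguish that from a complete promoter in the wrong host. Longer fragments would probably be just as flat.

The result would therefore say essentially nothing about where the placental elements lie, and it would not justify cloning further upstream yet. The existing constructs should go into authenticated JEG-3 cells, or BeWo or primary trophoblasts, after confirming endogenous HSD3B1 expression with an assay that distinguishes it from HSD3B2. A known trophoblast-responsive reporter, such as the CGA promoter, would provide the positive control that Renilla cannot, and STR profiling can confirm the identity of the ED27 stock. If intact HSD3B1 then rises well above HSD3B2 and empty vector, the deletions and mutations can map the elements. Cloning further upstream becomes worthwhile only if it stays weak in cells that express the endogenous gene and activate the control.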